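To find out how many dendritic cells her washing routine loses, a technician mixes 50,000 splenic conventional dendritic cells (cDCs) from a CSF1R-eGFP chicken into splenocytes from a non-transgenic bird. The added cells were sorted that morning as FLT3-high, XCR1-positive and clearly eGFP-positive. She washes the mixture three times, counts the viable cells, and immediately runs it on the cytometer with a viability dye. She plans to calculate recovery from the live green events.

**1. When does selecting green cells give too low a cDC count?**

It does so when the target is the entire cDC population of a CSF1R-eGFP spleen. Around a fifth of those cells are negative or low for the reporter, even though their surface CSF1R matches that of the others. A complete count then requires a FLT3 against XCR1 plot of all live singlets, with eGFP inspected afterwards.

**2. Does that concern apply to this mixture?**

It does not. Every added cell was chosen for clear eGFP fluorescence that morning, so the reporter-negative cDCs never entered the 50,000. The protein is stable enough to remain visible over those few hours. Green fluorescence is also what distinguishes the added cells from the other bird's own cDCs, which share their surface markers.

**3. How should she work out recovery?**

She should proceed as planned. She gates live singlets and then eGFP-positive events, using unmixed non-transgenic splenocytes to place the boundary. Recovered cells equal (green events ÷ live singlet events) × viable cells after washing. Dividing by 50,000 and multiplying by 100 gives the percentage recovered.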